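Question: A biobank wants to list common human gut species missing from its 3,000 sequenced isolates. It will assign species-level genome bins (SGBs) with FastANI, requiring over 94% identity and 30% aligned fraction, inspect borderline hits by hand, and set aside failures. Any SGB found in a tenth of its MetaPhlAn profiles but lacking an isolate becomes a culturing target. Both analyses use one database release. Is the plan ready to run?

Model answer: The plan subtracts one list from another, although the lists were named by different tests. Whenever that is done, an item known by two names looks like two items. Confidence in either test is no protection, since it says nothing certain about the other's answer.

Here the holdings are named by whole-genome similarity and the community by marker genes. An isolate's nearest SGB can differ from the one MetaPhlAn reports, throughout a bin and with the same release. The biobank could therefore hunt for species already in its freezer. Inspecting borderline hits misses strong matches that disagree, and setting aside failures can lengthen the target list further.

The plan is ready once it includes finding out what MetaPhlAn calls the holdings. Select every failed genome and a random few from each assigned bin, three to five being a reasonable though untested start. Simulate reads from each at tenfold coverage, and profile them with the version, database and settings used for the metagenomes. Where all tested members give one alternative label, apply it to the bin. Where they differ, test the entire bin and decide individually. Restore failed genomes under their profiler labels, exclude those that neither method places, and then make the subtraction.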